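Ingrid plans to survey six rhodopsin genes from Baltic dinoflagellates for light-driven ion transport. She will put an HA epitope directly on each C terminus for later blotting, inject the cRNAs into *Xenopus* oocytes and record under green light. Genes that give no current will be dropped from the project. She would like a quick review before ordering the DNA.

I wouldn't drop genes on that evidence. A directly attached C-terminal epitope or eYFP removes most or all oocyte photocurrent from the diatom pump FcR1, which can look silent even unmodified. Nobody can yet say whether Ingrid's proteins behave similarly. Placing the Kir2.1 trafficking signal before eYFP restores FcR1's current, most effectively with an N-terminal targeting leader. She should record untagged, directly tagged and Kir2.1-containing versions, all sharing that leader, in one batch beside a known pump. Keep any gene that responds, and check surface expression before discarding the others.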